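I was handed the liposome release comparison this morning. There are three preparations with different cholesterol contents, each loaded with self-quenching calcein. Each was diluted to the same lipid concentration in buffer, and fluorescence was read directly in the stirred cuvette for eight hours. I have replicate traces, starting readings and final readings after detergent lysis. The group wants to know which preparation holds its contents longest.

Could the apparatus be setting the order? That happens when released material must cross a synthetic membrane, where vesicles may associate and look slower than they are. In that case I would compare rate, lag and retention across membrane materials for every preparation.

Here the signal comes straight from the cuvette. Dye brightens as it leaves the liposomes and crosses no filter, so there is no such membrane to qualify. I will calculate percent release as usual, 100(F − Fstart)/(Flysed − Fstart), and rank the preparations using their replicate curves.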